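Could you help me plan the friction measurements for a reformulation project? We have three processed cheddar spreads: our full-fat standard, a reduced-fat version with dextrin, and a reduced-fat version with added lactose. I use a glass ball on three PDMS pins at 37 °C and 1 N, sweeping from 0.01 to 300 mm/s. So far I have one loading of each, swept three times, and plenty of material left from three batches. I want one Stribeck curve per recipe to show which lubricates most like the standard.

Build each curve from the first sweeps of several fresh aliquots. Sliding appears to merge fat droplets into a lasting film, which lowers friction on subsequent sweeps. Your standard may change considerably while the dextrin recipe barely moves, so pooling sweeps, or dropping the first as running-in, could produce a false match.

1. Load a fresh aliquot on clean surfaces for every replicate, covering all three batches. Keep handling and resting time constant, and do no running-in with cheese present.

2. Record three ascending sweeps per aliquot.

3. Average the friction coefficient μ at each speed, separately for each recipe and sweep number. Report the standard deviation across batches.

4. Present the mean first sweep as the recipe's curve, with sweeps two and three shown separately.

5. Before smoothing or trimming, inspect each first sweep for a local dip. Look around 0.3–0.5 mm/s, although your instrument may differ. Data beyond a dip may already describe altered cheese.

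6. Calculate each aliquot's fall in peak friction, (μ₁ − μ₃)/μ₁, from the low-speed peaks of sweeps one and three. There is no established typical value. A small fall, unchanged peak width and no dip suggest shear stability.

7. Compare first sweeps at the peak and at speeds chosen beforehand, including some within 2–200 mm/s, the proposed eating range. A large gap at low speed may shrink there. Check whether the ranking changes in later sweeps.

8. Run the same protocol with a stable Newtonian oil on fresh pins. If it drifts similarly, condition and clean the pins before loading cheese. Later sweeps are acceptable if controls show that only the surfaces change.

Coalescence is inferred from curve shapes, mainly in model spreads, so check it by microscopy before and after sliding. First sweeps are closest to the intact product, but they have not been shown to predict mouthfeel better.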